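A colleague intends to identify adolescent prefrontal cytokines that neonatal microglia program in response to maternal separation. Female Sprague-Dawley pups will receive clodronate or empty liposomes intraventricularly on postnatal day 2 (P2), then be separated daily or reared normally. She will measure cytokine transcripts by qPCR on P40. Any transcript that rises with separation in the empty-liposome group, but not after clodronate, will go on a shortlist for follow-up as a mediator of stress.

The shortlist depends on the empty-liposome animals showing what separation does by itself, and this design cannot confirm that they do. Empty liposomes on P2 lower the percentage of amoeboid microglia in frontal cortex 24 hours later. Whether that leaves a mark on adolescent cytokines is unknown, but if it does, she could spend her follow-up on transcripts that rise only when stress and liposomes coincide. I recommend these changes.

1. Check the vehicle first. Give saline or empty liposomes on P2 and P10, and collect tissue a day after each injection. Score unbranched cells as a percentage of all microglia, because branching averages overlook the effect. Saline pups should score much higher at the younger age if the assay is working. A gap between saline and liposomes establishes activity, though it says nothing yet about P40.

2. Expand the main cohort, which is the most valuable change. Cross both rearing conditions with no injection, saline, empty liposomes and clodronate. This doubles the groups, and she will need enough litters to test interactions. If money is short, add the two saline groups first and accept that the procedure remains untested.

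3. For each transcript, estimate the separation effect on log expression within each treatment, accounting for litter, and compare those effects directly.

4. Where the effect is clearly greater with empty liposomes than with saline, pursue it using liposome-free depletion. Where both show a similar rise, liposomes are unnecessary for it, and the uninjected groups will show whether anesthesia and injection matter.

Moving everything to P10 is no shortcut. Empty liposomes given then under isoflurane don't detectably alter microglial shape at 24 hours, but clodronate at that age itself lowers spontaneous alternation in adult females.

She should keep P2, add the controls, and list a cytokine as responsive to stress alone only when separation also raises it in uninjected rats.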